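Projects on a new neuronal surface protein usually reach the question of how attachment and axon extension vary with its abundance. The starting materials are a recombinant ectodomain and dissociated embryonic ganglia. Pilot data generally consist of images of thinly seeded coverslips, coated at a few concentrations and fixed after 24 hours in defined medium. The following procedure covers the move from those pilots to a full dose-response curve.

Most people would first widen the coating series, perhaps leaving out polylysine. Neither change removes the growth that glass itself supports, apparently through proteins the cells release even in brief, sparse, serum-free culture. Strong promoters such as laminin still stand out, but other active proteins can look inert.

1. Obtain hexagonal arrays of roughly 5 nm gold dots on glass, made by block copolymer micelle nanolithography. Inspect every batch by electron microscopy, because the dose depends on the pattern.
2. Select spacings such as 30, 55, 70, 85 and 140 nm. With one protein per dot, there are 1.155 × 10⁶/d² molecules per µm² at a spacing of d nanometers. Begin near the native membrane density and go down until attachment fails, so that you bracket the requirement.
3. Cover the exposed glass with polyethylene glycol (PEG) silane. This is the decisive step, because it denies shed proteins a place to settle.
4. Bind thiol-nitrilotriacetic acid to the dots and charge it with nickel to create capture sites.
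5. Apply ectodomain at 1 µg/mL in PBS overnight at 4°C. Its His tag should be at the membrane-proximal end, so that it points outward as on a cell.
6. Wash five times for 15 minutes to clear unbound protein, then plate.
7. Verify that PEG-only glass holds essentially no cells and that immunostaining, cells and axons end at the pattern boundary. This ties growth to the tethered protein.
8. Run laminin as a positive control and bare glass to reveal background. Experience elsewhere is mixed, so check whether masking occurs in your system.
9. Analyze attachment and axon length separately, since either may be graded or show a threshold. Add spacings around steps or dips. Remember that patterns also differ from coatings in orientation and uniformity.
10. If arrays are unavailable, accept a substitute only when its ligand-free version stays cell-free throughout culture. Albumin blocking cannot be assumed to suffice.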